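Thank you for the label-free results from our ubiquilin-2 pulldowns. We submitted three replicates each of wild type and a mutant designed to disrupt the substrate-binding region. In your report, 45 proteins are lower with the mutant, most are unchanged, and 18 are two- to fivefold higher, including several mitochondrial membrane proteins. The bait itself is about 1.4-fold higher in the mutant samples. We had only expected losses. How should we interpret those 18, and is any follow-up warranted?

Treat the 18 as plausible but unconfirmed gains. First normalise to bait, which reduces them to about 1.4- to 3.6-fold and strengthens the losses. Prioritise those that remain significant after multiple-testing correction, have several peptides and don't rely on imputed values.

Ubiquilins handle mislocalised mitochondrial membrane proteins, so the mutant may cause these to accumulate, then capture them through its ubiquitin-binding UBA domain or by pairing with endogenous ubiquilins. Alternatively, it may be stickier or aggregate. If you introduced charged residues, the site might also now favour different substrates, though that is speculative for ubiquilin-2.

A small follow-up is worthwhile. Blot two or three candidates in inputs and pulldowns, with matched bait and a no-bait control. Higher input suggests accumulation, while unchanged input suggests increased association. Check the pellet for aggregated mutant too. If the gains hold, deleting the UBA domain in the mutant would test ubiquitin dependence. For a charged mutant, also look for oppositely charged residues in the candidates' transmembrane segments, and if they share some, try reversing the mutant's charge.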